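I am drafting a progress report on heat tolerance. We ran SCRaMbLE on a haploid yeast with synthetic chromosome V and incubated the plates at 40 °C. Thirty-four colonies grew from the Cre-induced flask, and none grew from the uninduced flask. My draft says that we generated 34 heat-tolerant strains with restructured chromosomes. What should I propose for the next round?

First change that sentence to "34 candidates." Cells that dodge recombination can dominate the survivors of induction even when the uninduced plate is bare. Propose adding a reporter that Cre inverts to make cells Leu+, then selecting for heat tolerance and growth without leucine simultaneously. In both rounds, test random colonies by PCR across loxPsym sites and sequence some negatives. With p as the PCR-positive proportion and q as the rearranged proportion of sequenced negatives, report p + (1 − p)q as your rearranged fraction, including counts and uncertainty.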